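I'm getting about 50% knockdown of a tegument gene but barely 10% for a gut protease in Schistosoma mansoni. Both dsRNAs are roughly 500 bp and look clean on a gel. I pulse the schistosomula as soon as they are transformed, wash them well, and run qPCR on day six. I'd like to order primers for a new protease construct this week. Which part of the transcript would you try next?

Blaming the construct could make you discard a good reagent. Your numbers are typical of washing after a pulse. These larvae are silenced mostly by dsRNA that remains around them, probably by eating it, and soaking should take both genes past 75%. Keep your existing constructs, omit the pulse, and maintain 30 µg/ml for six days in Basch Medium 169 with 5% serum. Results across labs are uneven, so test this beside your current procedure, with irrelevant-dsRNA controls for both, before ordering anything.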